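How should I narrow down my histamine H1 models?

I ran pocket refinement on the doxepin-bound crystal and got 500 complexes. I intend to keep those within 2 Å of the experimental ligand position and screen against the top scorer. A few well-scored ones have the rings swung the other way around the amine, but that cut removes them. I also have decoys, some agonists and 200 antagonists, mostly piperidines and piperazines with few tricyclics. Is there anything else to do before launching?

Most of your antagonists belong to different families from doxepin. Refinement tailors a pocket to its ligand's chemotype, so your faithful models may favor tricyclics, shut out the majority and screen worse than the crystal. The swung poses might leave room for those other families. Since doxepin is removed before screening, its RMSD cannot reliably tell you which pocket works. Drop the 2 Å cut, don't demand the salt bridge, and do this instead.

1. Set aside some antagonists from each family for a final check.

2. Normalize the docking and protein-quality scores, add them with equal weight and retain roughly 25 complexes. First place often isn't the best screener.

3. Fingerprint these and the crystal. Give each pocket residue bits for hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond interactions, separating charge signs and donors from acceptors.

4. Cluster hierarchically on Jaccard distance, 1 − (shared interactions / interactions in either complex). Try 0.6, then adjust from the dendrogram until you have a handful of clusters.

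5. Advance the best scorer from every cluster, including lone and flipped complexes. This step matters most. Test small clusters in full if you can afford it.

6. Dock antagonists, matched decoys and agonists into each candidate and the crystal, keeping the best of three runs.

7. Plot true-positive rate against the square root of false-positive rate and convert the area A to 100 × (A − 1/3)/(2/3). Zero means random. Score antagonists against decoys, then against agonists.

8. At 1%, 5% and 10%, divide the fraction of each family recovered by the fraction of the library selected. See whether one family explains any gain.

Pick the pocket covering the chemistry you want, even if it is the crystal, and verify it on the compounds you set aside. Support for this comes from a few class A GPCRs and one docking program. Odd poses deserve testing, but aren't necessarily better or physically real.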